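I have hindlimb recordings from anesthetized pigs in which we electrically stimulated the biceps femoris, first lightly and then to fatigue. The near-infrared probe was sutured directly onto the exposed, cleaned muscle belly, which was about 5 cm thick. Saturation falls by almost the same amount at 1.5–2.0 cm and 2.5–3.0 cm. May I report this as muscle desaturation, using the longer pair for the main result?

Yes. Matching pairs can mislead when light first crosses subcutaneous fat, which desaturates less than muscle and can damp both readings similarly. Your probe sat directly on a thick muscle, so that layer is absent and there is no overlying thickness to adjust for.

For each pig, subtract saturation at fatigue from saturation during light stimulation. Report the mean fall and its confidence interval from the longer pair, and include the shorter pair to show that the result changed little with separation.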